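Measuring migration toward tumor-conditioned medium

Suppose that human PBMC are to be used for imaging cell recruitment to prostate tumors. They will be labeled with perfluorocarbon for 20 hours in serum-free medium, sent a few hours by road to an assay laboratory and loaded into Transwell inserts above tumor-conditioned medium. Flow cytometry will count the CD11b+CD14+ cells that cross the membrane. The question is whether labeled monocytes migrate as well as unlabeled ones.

Human PBMC labeled and transported this way show, with one emulsion at least, a CD11b+CD14+ fraction roughly 8 to 17 times smaller than that of unlabeled cultures, despite similar viability. Loading equal numbers of viable cells can therefore produce an apparent migration defect before any cell has moved.

The input must be measured. Carry labeled and unlabeled cultures from each donor through the same harvest and journey. Stain for viability, CD45, CD11b, CD14, HLA-DR and CD64, add counting beads, and identify monocytes independently of CD14, whose loss does not reveal whether the cells themselves remain. Apply that gate to the migrated cells too, and calculate for each culture:

Percent migration = 100 × monocytes migrated ÷ monocytes loaded.

Until local figures exist, budget for 5–12% of the unlabeled CD11b+CD14+ frequency. An insert that would ordinarily receive 40,000 such cells might receive only 2,000.

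For this assay, count one donor's pair first, and set the number of cells per insert from the labeled monocyte yield.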